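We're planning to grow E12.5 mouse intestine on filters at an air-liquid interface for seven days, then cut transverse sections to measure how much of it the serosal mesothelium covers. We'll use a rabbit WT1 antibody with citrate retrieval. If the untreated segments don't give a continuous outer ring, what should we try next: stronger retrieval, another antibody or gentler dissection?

All three assume that the ring you know from the embryo is still there to be revealed. Once an organ has been cultured, its markers may no longer follow their old distribution, and better technique can't recover a pattern the tissue isn't making. You could spend months repairing a sound protocol, or wrongly decide that the serosa had been stripped off.

Mouse lung explants of this age show the problem. WT1, ALDH1A2 and KDR become unfaithful in controls, while EMCN, ACTA2, TAGLN and POSTN hold. The cause is unknown, so for gut this is only a suspicion.

First stain freshly fixed embryonic intestine beside identically processed explants. If both fail, work on the staining. If only the explants fail, suspect culture, and don't score the gaps as defects. Then fix a series starting immediately after dissection, which should reveal handling damage and any period when WT1 is usable. For day seven, validate a lineage label before reporting coverage.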